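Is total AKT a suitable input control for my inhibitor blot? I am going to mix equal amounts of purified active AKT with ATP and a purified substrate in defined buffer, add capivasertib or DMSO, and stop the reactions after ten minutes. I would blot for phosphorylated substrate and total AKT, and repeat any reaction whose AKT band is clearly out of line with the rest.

Yes. Demanding equal AKT bands becomes risky when living cells spend many hours in an ATP-competitive inhibitor, since successful treatment can then lower the signal. Your tubes contain purified proteins for ten minutes, with no machinery to degrade AKT and no upstream kinases or phosphatases to alter its phosphorylation. Equal inputs should give equal bands, and a weak one points to pipetting or transfer.

Divide phosphorylated substrate by total AKT, compare drug with DMSO, and repeat the mismatched reactions just as you planned.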